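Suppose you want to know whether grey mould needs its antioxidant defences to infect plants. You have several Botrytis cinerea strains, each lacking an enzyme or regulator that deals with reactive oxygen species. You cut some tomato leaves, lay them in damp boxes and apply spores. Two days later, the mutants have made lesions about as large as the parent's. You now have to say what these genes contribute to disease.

Don't call them dispensable yet. Detached tomato can conceal defects that other hosts reveal, even for the supposedly unnecessary regulator AP1. Inoculate all strains simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Fit lesion size to strain, host and strain × host, allowing for run and plant. If the interaction holds, report each host separately. Then infect normal and RBOHD-impaired Arabidopsis, whose oxidative burst is weakened. Host oxidants are implicated if mutants recover proportionally more than the parent. Why tomato conceals defects remains untested, so compare attached and detached leaves before blaming the species.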